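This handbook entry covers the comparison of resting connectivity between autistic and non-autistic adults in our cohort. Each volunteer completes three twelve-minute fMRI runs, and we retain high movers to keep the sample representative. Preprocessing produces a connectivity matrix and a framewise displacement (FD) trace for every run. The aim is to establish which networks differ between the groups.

1. Adjust for several principal components of FD features, even when group means match. Equal means can conceal different spikiness, rhythm and persistence.
2. Build them from twelve features to cover those properties: mean, median, standard deviation, skewness, log maximum, gamma shape, gamma log scale, three wfbmesti Hurst estimates, the wavelet variance fraction at 0.01–0.08 Hz, and log(variance above 0.08 Hz / variance at 0.005–0.01 Hz).
3. Average across runs to reduce noise, then standardize across volunteers so that units do not determine the components.
4. Regress five components out of connectivity, adding more until permutation-tested partial least squares cannot predict the residuals from the features. Five is only a provisional starting point.
5. Compare groups on all components and features, since minor ones can differ. Compare split-half loadings to confirm stability.
6. Report results under both mean FD and component adjustment, because adjustment can also remove real group variance. Note that breathing and global signal differences could still explain surviving effects.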